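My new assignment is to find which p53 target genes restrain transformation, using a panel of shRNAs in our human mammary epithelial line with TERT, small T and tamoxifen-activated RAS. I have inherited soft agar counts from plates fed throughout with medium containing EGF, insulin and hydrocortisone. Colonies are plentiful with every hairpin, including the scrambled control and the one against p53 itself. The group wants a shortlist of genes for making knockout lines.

Normally I would rank hairpins by their colony counts relative to scrambled, but here that would mostly rank noise. If removing p53 itself adds nothing, I cannot expect to detect its effectors. Continuous EGF, insulin and hydrocortisone may be letting p53-intact cells grow, so I need to lower that background before choosing genes.

I will start with just the scrambled and p53 hairpins. After washing, the cells go into agar with RAS inducer, but with none of the three supplements in either layer or the overlay. On day 3 I will begin feeding complete medium plus inducer, repeat every two to three days, and count near week three. Continuously supplemented and uninduced wells will run alongside, since the schedule has support from only one cell system.

I want sparse scrambled colonies and plentiful p53 knockdown colonies. If scrambled stays high, I will check for serum or pituitary extract and try a longer gap. Once the two separate, I can rerun and rank the panel. My shortlist will note that hits may affect stress tolerance as well as anchorage independence.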